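Can a virus multiply in bacteria without making plaques, the clear spots used to count it? It can, because a plaque needs successive infections to spread through agar before the lawn matures. Measuring virus numbers in broth reveals hosts that plates miss. In general, an absent signal may mean only that a later step failed.

**Exercise**

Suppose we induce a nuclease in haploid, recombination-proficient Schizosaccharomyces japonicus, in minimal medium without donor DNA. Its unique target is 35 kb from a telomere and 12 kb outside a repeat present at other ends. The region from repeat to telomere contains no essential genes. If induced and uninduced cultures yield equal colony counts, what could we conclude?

**Solution**

We could conclude only that induction does not measurably kill. Cutting, like viral multiplication, is being judged through a later consequence, and the break must prove fatal just as the infection must spread. If it does not, we would wrongly report that the enzyme fails in this species.

The related yeast S. pombe shows how this happens. After a break near a dispensable end, degradation can proceed about 19 kb to a repeat that recombines to obtain a new end. Nearly every cell lives, with its target deleted. Whether S. japonicus does likewise remains a suspicion.

To find out, measure cutting by Southern blot within the first hours. Map several survivors by PCR over tens of kilobases inward, and sequence the junctions, which should fall in the repeat if this rescue operates. If cutting is efficient, stop using survival at this site. Move the target between essential genes, away from flanking direct repeats, and verify that cutting there kills.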